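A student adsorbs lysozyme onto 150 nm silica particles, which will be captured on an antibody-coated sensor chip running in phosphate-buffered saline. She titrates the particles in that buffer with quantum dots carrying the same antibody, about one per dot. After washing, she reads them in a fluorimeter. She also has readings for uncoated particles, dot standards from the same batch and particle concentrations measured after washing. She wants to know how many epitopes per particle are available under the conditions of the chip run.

**Question 1. When would a count made in buffer be misleading, and is this such a case?**

It can mislead when particles are destined for concentrated serum or plasma. In 50% serum, antibody labelling of an adsorbed coat can fall to roughly 5–20% of the buffer signal, even with the free target removed and the coat still present. Loosely associated proteins probably screen the epitopes. That situation calls for labelling and measuring in the medium without washing.

Her chip, however, runs in phosphate-buffered saline. There are no serum proteins to form a screen, and she has already measured in the medium of use. Her ordinary buffer assay is appropriate.

**Question 2. How should she calculate the count?**

1. Subtract the uncoated-particle reading at each probe concentration, using matched particle concentrations.
2. Fit F = Fmax·cʰ/(Kʰ + cʰ), where F is corrected fluorescence, c is probe concentration, K is the half-saturating concentration and h is the Hill slope.
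3. Confirm that the highest concentrations reach the plateau, Fmax. If the curve is still climbing, extend the titration.
4. Convert Fmax to dots per millilitre using the standards, read at the same settings.
5. Divide by particles per millilitre after washing, since using the starting concentration would mistake lost particles for missing epitopes.

With about one antibody per dot, the resulting number of dots per particle estimates the accessible epitopes.

**Question 3. What can she report?**

She can report an approximate average count of antibody-accessible lysozyme epitopes in phosphate-buffered saline, along with its spread between replicate preparations. She needs no serum titration or correction factor. The count is not the total amount of lysozyme, because some molecules will present their epitope towards the silica and bulky dots can crowd one another. With that definition stated, she can proceed to the chip run.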